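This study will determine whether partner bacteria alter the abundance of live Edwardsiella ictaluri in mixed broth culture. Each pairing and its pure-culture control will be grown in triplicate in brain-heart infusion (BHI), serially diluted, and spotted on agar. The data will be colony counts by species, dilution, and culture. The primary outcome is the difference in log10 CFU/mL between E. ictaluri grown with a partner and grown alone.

Plate counts are valid only if isolated cells form colonies, and on standard BHI agar E. ictaluri may yield only patches, possibly owing to peroxide. All counts will therefore come from agar given 100 U/mL of filter-sterilized bovine liver catalase at 45–50 °C, which restores discrete colonies. Any selective medium will contain the enzyme and be validated against nonselective catalase agar, as an unsupplemented reference could share its defect. Because the evidence covers one strain, we will begin by plating ours with and without the supplement.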